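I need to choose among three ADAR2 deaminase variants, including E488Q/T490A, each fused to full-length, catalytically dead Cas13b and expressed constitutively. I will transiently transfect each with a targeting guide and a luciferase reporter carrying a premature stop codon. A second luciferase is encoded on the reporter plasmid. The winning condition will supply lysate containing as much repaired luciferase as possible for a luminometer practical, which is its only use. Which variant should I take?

My first thought is to pick the brightest. Before I do, I should think about whether it matters where the brightness comes from.

Transiently overexpressed E488Q/T490A restores some stop-codon reporter signal with no guide, and even with no Cas13. That causes trouble in a light-inducible split editor, because light controls recruitment while the intact deaminase stays active throughout. If I were trying to quiet such an editor in darkness, I would test the deaminase-bearing half without a guide before redesigning anything. I would also need a no-guide control if I meant to claim that the signal showed targeting.

Here, though, the product is lysate for a practical. There is no off state to protect and no claim about targeting. A repaired luciferase molecule is equally useful whether or not a guide brought the enzyme to its message, so total signal measures what I have been asked to deliver.

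I will run the ordinary comparison. First, I will seed equal numbers of cells and transfect replicate wells with each editor, keeping the amounts of guide and reporter the same. I will include reporter-only wells to see how far above the floor each condition sits. Next, I will harvest everything together, lyse in equal volumes and read both luciferases within the instrument's linear range. Then I will rank the variants by repaired luciferase activity per well. The second luciferase will help me spot poorly transfected wells, but a high ratio from a well with little total activity would not give the students much to measure.

I expect E488Q/T490A to do well, since it is hyperactive, but the plate can settle that. I have no reason to subtract unguided signal or to penalize a variant for it. I will take whichever variant consistently gives the most repaired luciferase and scale up that transfection.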